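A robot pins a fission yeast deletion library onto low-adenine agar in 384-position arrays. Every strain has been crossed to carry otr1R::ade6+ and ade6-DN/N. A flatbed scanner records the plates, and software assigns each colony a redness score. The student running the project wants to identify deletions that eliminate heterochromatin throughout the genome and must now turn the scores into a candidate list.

Center the selection window on the score of clr4∆ carrying the same reporter and endogenous ade6 allele.

Question 1. How should the student set that window, and why not take the lowest redness scores?

Answer. She should confirm the allele, pin replicate parent and clr4∆ controls on each plate, and scan after a fixed incubation, such as four days at 30 °C. Candidates are colonies scoring like the clr4∆ replicates. That control is nearly white with ade6-m210 but distinctly pink with ade6-DN/N, so the extreme tail of her ranking can miss complete heterochromatin loss. A scanner measures the shade precisely without changing what it means. Reports from different labs are mixed and the evidence is qualitative, so she must check where her controls actually fall.

Question 2. What should she make of paler colonies and of differences in growth?

Answer. Near-whites can have chaperone or RNA polymerase II transcription defects, though why these look so pale is unknown. Others may have silenced a pigment gene such as ade5 while the reporter remains off, which reporter RT-qPCR would help reveal. She should keep near-whites separately only if she wants noncanonical regulators. Next, she should restreak the pinks beside the controls and demote any that are markedly slow or temperature-sensitive on rich medium. Colony size without adenine is a misleading ranking, because chaperone mutants outgrow clr4∆ there.

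Question 3. How does she establish which pinks have a general heterochromatin defect?

Answer. Color only enriches, and RNAi deletions such as dcr1∆ are also pink. She should use RT-qPCR to find strains with strongly increased tlh or cenH transcripts, then measure H3K9me2 by ChIP at native dg and tlh relative to act1. General loss gives background at both sites. RNAi mutants keep the tlh mark and about a third to a half of the dg signal. Both classes lose the mark at the reporter, so that site cannot decide the matter.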